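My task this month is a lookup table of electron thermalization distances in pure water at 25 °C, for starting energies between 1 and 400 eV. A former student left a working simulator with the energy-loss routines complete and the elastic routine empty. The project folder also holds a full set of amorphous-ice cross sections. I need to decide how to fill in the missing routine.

Most people would paste in the ice elastic column and scatter isotropically. That is the right angular treatment for those numbers, yet they are too small for the liquid. My distances could run severalfold high, with the worst errors under 20 eV, and rescaling would not bring the whole curve into line.

I will write the routine around liquid-derived mean free paths instead, taking σ_el = 1/(nλ_el) and n = 33.4 nm⁻³. Their associated differential cross sections, multiplied by sin θ and accumulated, give me tables to invert for θ. The azimuth is uniform. As a unit test, σ_el(1 − ⟨cos θ⟩) must recover the liquid momentum-transfer values.

The evidence is limited and other groups' results are uneven, so I must check this myself. My plot will overlay photoinjection distances below 2.5 eV, the radiolysis root-mean-square target of roughly 7–8 nm at 8–14 eV, and approximate continuous-slowing-down ranges at the top end. I will also vary the low-energy elastic and vibrational extrapolations to see which entries depend on them.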